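Dear student,

A hasty reader, seeing lead retained on beads bearing lead-binding DNA, would credit the sequence. Yet in dilute buffer the DNA backbone and support hold several metals regardless of sequence, so recovery exaggerates recognition.

Someone finding little antibody in salmon mucus collected on gauze might similarly blame the fish, although the gauze has probably kept some. Medical wipes spare that antibody but lose another immune protein. Both readers forget the solid.

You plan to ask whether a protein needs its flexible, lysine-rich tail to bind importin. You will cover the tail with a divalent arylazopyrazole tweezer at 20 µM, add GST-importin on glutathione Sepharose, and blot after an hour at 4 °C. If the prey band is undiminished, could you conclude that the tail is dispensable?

You too assume that a support only supports, whereas its countless weak sites can rival a specific one. Your resin could drain away tweezer, as gauze seems to drain antibody, or retain prey through adsorbed tweezer, as indiscriminate sites retain lead. Either would make an essential tail look unnecessary.

So you could not. These tweezers can bind glutathione Sepharose and appear inactive. Incubate bait-free beads with prey and compound, and reject the assay if they stay yellow or gain prey. Test blocking in solution by preincubating 50 nM fluorescent tail peptide with 20 µM tweezer, then titrating importin and following anisotropy. Keep that order, because displacement may fail, and look for a higher apparent KD than with solvent.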